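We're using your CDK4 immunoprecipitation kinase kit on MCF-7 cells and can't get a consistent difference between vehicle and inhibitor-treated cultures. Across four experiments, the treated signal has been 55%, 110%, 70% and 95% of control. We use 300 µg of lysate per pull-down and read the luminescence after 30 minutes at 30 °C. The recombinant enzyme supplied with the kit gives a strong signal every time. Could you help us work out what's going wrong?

The likeliest explanation is that the inhibitor is washing off during the immunoprecipitation. If it is a reversible compound such as palbociclib, ribociclib or abemaciclib, little will remain by the time you add ATP, so treated samples can regain activity, and small differences in washing will add scatter. To measure inhibition in the cells, blot the input lysate for phospho-Rb (S780 or S807/811) and total Rb. With palbociclib, 500 nM for 24 hours should give a clear drop in MCF-7.

Your signal may also be close to background. The recombinant enzyme shows that the detection works, but endogenous CDK4 is much weaker, and ATP- or ADP-based luminescence also picks up other kinases and ATPases on the beads. Uneven bead recovery is the third possibility, so blot the beads for CDK4 and cyclin D1 after each assay.

One experiment should separate these. Prepare triplicate pull-downs from vehicle and treated cells, plus an IgG control and a no-substrate control. Include extra vehicle pull-downs with 1 µM inhibitor added directly to the reaction, ten minutes before the ATP, and test the recombinant enzyme the same way. If added drug suppresses the signal and cellular phospho-Rb is down, washout is your answer. If the signal resembles IgG or resists drug that inhibits the recombinant enzyme, you are mostly measuring background. If cellular phospho-Rb hasn't fallen, check the drug stock and dose.

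For a weak signal, try 500 to 1,000 µg of fresh lysate from cultures at 50 to 70% confluence. Use a mild buffer with protease and phosphatase inhibitors, avoiding RIPA, which can disrupt the complex. Wash four times, then twice in kinase buffer, and check at 15, 30 and 60 minutes that the reaction is linear. Subtract the IgG signal before calculating percentages.

If background stays high, use an Rb fragment as the substrate and read the reaction by phospho-Rb blot, which is much more specific.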